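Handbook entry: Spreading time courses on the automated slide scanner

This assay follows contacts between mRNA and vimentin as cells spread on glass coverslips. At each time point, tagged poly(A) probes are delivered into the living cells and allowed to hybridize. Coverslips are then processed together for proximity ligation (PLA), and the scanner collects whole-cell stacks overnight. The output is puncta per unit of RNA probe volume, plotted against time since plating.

1. Let the protein determine the fixative, because the probes have already hybridized.
2. Give each coverslip 10 minutes in methanol, then 2 minutes in acetone, conventionally at −20 °C. Paraformaldehyde (1%) yields less mRNA–vimentin PLA signal, even in cytoskeletal buffer, while methanol causes no detectable loss of probe signal.
3. Before the full run, scan both fixations and compare PLA counts and probe volume, including untagged-probe controls. Evidence across antibodies and cell types is thin, and vimentin preview images can look identical even when contacts are being missed.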